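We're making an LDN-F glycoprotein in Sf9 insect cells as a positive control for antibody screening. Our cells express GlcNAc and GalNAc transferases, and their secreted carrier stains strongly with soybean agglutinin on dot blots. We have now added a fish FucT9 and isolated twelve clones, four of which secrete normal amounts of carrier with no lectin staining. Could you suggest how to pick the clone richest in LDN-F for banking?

The natural first move is to bank the best producer among the four negative clones. However, a blank dot can reflect absent GalNAc as well as masked GalNAc. In plants, hybrid FucT9a can abolish binding while yielding much fucosylated terminal GlcNAc and little LDN-F, whereas schistosome FucTD and FucTE give mainly LDN-F. That narrow evidence cannot predict your cells' balance, so select by measured composition.

Probe the four products and the parental control with anti-LDN-F, treating weak staining as a warning. Then compare mass spectra of PNGase A-released glycans before and after joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. Both fucosylated antennae withstand it, but they differ by 203 Da. With anthranilic acid labeling in negative mode, one core fucose and no xylose, expect single LDN-F near m/z 1728 and fucosylated GlcNAc near 1525.

Divide each peak by total glycan intensity after digestion, checking that parental antennae disappear and that the ranking agrees with antibody staining. Bank the clone with the largest LDN-F share, and record its fucosylated GlcNAc separately.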